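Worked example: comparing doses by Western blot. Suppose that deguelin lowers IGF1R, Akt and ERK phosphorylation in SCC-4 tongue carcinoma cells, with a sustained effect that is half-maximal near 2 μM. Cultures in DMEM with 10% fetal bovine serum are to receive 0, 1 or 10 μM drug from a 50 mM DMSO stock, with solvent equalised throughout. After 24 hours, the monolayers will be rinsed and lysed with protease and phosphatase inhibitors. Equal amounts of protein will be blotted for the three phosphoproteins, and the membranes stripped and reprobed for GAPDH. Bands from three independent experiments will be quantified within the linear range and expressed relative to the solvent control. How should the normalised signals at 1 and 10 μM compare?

I'll start with where the doses sit on the curve. One is half the half-maximal concentration and the other is five times it. Assuming simple one-site behaviour and complete inhibition at saturation, the fraction remaining is 1/(1 + dose/2 μM), or about two-thirds at 1 μM and one-sixth at 10 μM. The effect is sustained, so I needn't expect a rebound by 24 hours.

Could cell death be producing the fall? Deguelin inhibits mitochondrial complex I, and some toxicity at 10 μM is plausible. However, rinsing removes floating cells, and loading equal protein corrects for having fewer cells. To dominate the result, a large share of the attached cells would have to be dying. Some contribution is possible, but it would most likely deepen the fall at the higher dose and preserve the order. The matched DMSO is only about 0.02%, which is negligible.

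I also wonder about the denominator. GAPDH corrects for loading, but doesn't tell me whether total IGF1R, Akt or ERK has changed, so I'm measuring phosphoprotein abundance. I would need total-protein blots to claim a change in the fraction phosphorylated, but not to compare these signals. GAPDH itself would have to fall roughly fourfold between the doses to erase the expected difference, which is implausible with equal protein loaded. Uneven stripping is unlikely to approach that size either.

I expect all three normalised signals to be lower at 10 μM than at 1 μM, with both below the solvent control. As rough estimates, 1 μM should leave 60–70% of the control signal and 10 μM about 15–20%. The exact values will depend on each curve's slope and any drug-insensitive baseline, but the blot should show a clear dose-dependent decrease.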